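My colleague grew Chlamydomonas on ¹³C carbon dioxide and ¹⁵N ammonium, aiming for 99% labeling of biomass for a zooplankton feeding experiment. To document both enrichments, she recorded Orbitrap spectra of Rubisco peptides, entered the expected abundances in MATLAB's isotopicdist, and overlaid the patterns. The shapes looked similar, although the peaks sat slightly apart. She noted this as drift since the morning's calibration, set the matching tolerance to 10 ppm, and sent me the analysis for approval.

The simulator is the first suspect. Near complete labeling, isotopicdist on otherwise default settings can displace peptide peaks by upward of 5 ppm, and loosening the tolerance lets wrong carbon and nitrogen combinations fit. She should regenerate the patterns with emass, which computes centroids directly, and refit both enrichments at 1 ppm. Because the error is sparsely documented, she should also run both programs at 100% labeling. A trustworthy result lands well within 1 ppm of the unlabeled monoisotopic mass increased by 1.0033548 Da per carbon and 0.9970349 Da per nitrogen.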